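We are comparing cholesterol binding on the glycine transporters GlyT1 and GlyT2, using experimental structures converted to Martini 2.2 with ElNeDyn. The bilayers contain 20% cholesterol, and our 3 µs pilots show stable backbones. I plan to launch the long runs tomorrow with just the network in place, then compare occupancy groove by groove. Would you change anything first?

Check the bulky side chains lining each groove first. The network holds only the backbone, so one can swing into the membrane and change cholesterol binding unnoticed. In your pilots, compare each residue's tip-to-core distance with its value in the bead-mapped atomistic structure. If it stays outward although experimental structures and atomistic simulations keep it inward, restrain that distance to the reference value. Restart from the correct orientation and keep the restraint throughout production, treating equivalent residues in both transporters consistently. Tune its strength to reproduce orientation, never occupancy, and leave other residues free.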